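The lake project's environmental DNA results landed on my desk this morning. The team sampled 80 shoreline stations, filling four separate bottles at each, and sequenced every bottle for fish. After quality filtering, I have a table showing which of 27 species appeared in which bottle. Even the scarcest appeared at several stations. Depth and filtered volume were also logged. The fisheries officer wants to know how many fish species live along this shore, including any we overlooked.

Bottles can serve as repeat visits, so I can fit a data-augmented occupancy model in JAGS. I will append all-zero species, give every species an inclusion indicator w, let station occupancy be Bernoulli(wψ), and sum w to get richness N. Logit-scale community means get normal priors with standard deviation 2.25, and inclusion probability gets Beta(0.001, 1). Very wide normals with uniform inclusion make huge upper limits more common.

The main question is how complete we were. With per-bottle detection p, a fish escapes us with probability [1 − ψ(1 − (1 − p)^4)]^80. I will average that over the community distributions from a pilot fit.

I suspect the answer is near zero. My instinct says that means easy convergence, but this is where the indicators mix most slowly, and R-hat for N can pass 1.5 or become infinite. Extra iterations may not help. Perhaps the reason is that w can flip only while its species occupies no station, although that is untested and other samplers or priors could behave differently.

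So I will diagnose the hyperparameters on their own and plot N for each chain. I will start chains with none, half and all of the added species included, because chains parked at 27 would look wonderfully precise. Any lasting sticking goes beside the estimate.

If we instead missed more than about 15–20%, I expect better mixing but a wide, often inflated estimate, which would only suggest that fish were overlooked.

Next I will add rows until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling, or cap N at the basin's known species pool.

Finally, I will compare priors and fits with and without depth and volume, since omitted predictors can produce confident underestimates. I will also inspect the lower tail of fitted detectability. Too much weight there raises N, and too little lowers it. Nothing here excludes fish that our primers barely amplify.

If the officer can do without N, a fixed list should run much faster.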